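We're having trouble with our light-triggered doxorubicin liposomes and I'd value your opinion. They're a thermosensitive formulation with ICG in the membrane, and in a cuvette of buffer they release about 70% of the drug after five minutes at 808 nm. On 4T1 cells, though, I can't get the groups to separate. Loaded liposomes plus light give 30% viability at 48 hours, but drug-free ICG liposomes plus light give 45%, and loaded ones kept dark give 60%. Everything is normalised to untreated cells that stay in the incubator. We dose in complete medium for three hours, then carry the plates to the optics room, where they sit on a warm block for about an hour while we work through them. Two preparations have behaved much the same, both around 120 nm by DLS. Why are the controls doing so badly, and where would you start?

I'd start with the hour in the optics room, which your reference cells never experience. Bicarbonate medium turns alkaline in air, and the block may overheat or dry the wells.

1. Compare untreated cells that make the trip with incubator cells. If they suffer, use 20 to 25 mM HEPES, check the medium temperature and carry one lidded plate at a time. Normalise to this sham.
2. Dark toxicity could be leakage in serum. Measure release after three hours at 37 °C in complete medium, then after the block. If substantial, shorten dosing or stabilise the membrane.
3. ICG plus light kills through heat and singlet oxygen. Lower the power to hold wells at 41 to 42 °C. Also irradiate liposome-free cells on the block, and go lower if they suffer, since warm cells have little thermal margin and the laser alone may harm them.

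Include free doxorubicin and dark, drug-free liposomes. Independent killing predicts 27% viability (45% of 60%), so your 30% doesn't yet demonstrate triggering.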